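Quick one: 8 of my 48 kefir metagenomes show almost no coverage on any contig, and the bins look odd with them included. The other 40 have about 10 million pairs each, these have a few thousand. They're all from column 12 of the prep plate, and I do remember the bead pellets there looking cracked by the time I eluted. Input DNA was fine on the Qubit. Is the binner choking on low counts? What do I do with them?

The binner isn't the problem. Those eight libraries almost certainly failed in prep, most likely because the beads in column 12 overdried and eluted poorly. A few thousand pairs give coverage that is mostly noise, so drop those samples from the depth table and rebin with the other 40.

To confirm, Qubit the finished libraries. If they're nearly empty, remake them from your input DNA, air drying the beads only until they lose their shine, and check that the multichannel delivers properly to that column. If they're normal, look for their indexes among the undetermined reads and demultiplex again if they're there. Otherwise, suspect a pooling miss, check by qPCR and repool.

Treat the eight as missing data until resequenced, then just map the new reads to your bins.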